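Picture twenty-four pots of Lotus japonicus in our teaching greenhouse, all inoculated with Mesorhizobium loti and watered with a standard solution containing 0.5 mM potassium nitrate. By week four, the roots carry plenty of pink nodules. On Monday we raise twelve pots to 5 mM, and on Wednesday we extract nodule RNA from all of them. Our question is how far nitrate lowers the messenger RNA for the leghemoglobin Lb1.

You will want to divide one group by the other. But pink nodules cannot tell you whether Lb1 is fully expressed. Just two days at 0.5 mM can remove over half its message, and halving your baseline halves your apparent fold repression. We know less about weeks at that dose, which you would have to test separately.

So start the pots on nitrogen-free solution and let the nodules feed them. For the final two days, give 0, 0.5 or 5 mM nitrate. Zero is your control, and half a millimolar counts as a treatment.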